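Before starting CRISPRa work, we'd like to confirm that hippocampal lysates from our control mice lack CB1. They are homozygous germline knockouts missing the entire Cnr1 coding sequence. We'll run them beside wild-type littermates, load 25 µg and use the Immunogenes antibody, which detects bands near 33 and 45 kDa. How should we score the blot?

Residual expression in spared cells is the common worry, but a germline deletion spares none. Two bands also raise the possibility of a change in one being masked by the other, much as standard anatomical measurements overlook small, male-enlarged regions of fly brains.

Masking requires the parts to behave differently. That can happen with CRISPRa, when the faint 45 kDa band rises and the dominant 33 kDa band doesn't. Experience varies across labs, so check that when you reach activation.

Without a coding sequence, however, every form of CB1 is lost together, and both bands disappear in knockouts. Score the blot in the usual way: confirm equal loading, and look for signal in wild type and its absence in the mutants.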